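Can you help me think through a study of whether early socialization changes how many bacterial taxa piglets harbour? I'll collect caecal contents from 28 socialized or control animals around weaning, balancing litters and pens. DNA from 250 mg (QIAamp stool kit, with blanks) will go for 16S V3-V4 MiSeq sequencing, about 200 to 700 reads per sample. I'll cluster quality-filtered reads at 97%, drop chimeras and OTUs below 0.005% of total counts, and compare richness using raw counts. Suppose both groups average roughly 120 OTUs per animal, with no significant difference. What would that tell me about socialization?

Consider a bacterium in the caecum. After collection it meets oxygen, cooling and then lysis. Provided samples are frozen promptly, its DNA remains much as it was. A tough-walled cell may escape extraction without bead beating, but that bias applies to both groups and matters mainly if socialization selectively affects such organisms.

The much larger obstacle is being sampled by the sequencer. Its 16S gene competes with those of billions of cells for only 200 to 700 reads. A taxon making up 0.1% of the amplicons has roughly an 18% chance of appearing in 200 reads and a 50% chance in 700. Piglet caeca typically contain hundreds of OTUs or more, many rarer than that. Finding 120 in so few reads implies that many were seen only once or twice and that discovery was far from levelling off. One group could lose a great many rare taxa with little change in the count.

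Raw richness will also track the 3.5-fold range in depth. The abundance filter offers no help, since 0.005% of at most 19,600 reads is less than one read.

The result would therefore say little about whether socialization changes the number of taxa harboured. The figure of 120 largely reflects sequencing effort and the evenness of common organisms, and it argues only against a gross change among those. The libraries should be resequenced to tens of thousands of reads each, with accumulation curves checked and richness compared at equal depth or coverage. Rarefying the existing data cannot recover the missing taxa.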